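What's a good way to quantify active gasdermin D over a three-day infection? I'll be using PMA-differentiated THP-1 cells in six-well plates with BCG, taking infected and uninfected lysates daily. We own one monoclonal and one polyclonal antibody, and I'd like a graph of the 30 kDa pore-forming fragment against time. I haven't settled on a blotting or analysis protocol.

Start by asking whether approximate size and antibody binding are unique to your target. Close chemical relatives often satisfy the same criteria, and their signals then add up under one name. Analysts measuring a demethylated microcystin, a cyanobacterial toxin, face this when isomers match its mass, retention time and usual fragments: the identity checks pass while the number comes out high.

Your equivalent of those isomers is another piece of gasdermin D. Including it would lift your curve, and could suggest activation on a day when there was none.

In mycobacteria-infected THP-1 cells, the 30 kDa signal can be two bands, both recognised by two different antibodies. Only the upper matches the pore-forming fragment, and the lower one's activity is unknown. So put a reference on every gel: differentiated THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for half an hour. Use 12% Bis-Tris gels, a long run and a short exposure. Don't assume that a lone band is the right one, and if alignment is doubtful, mix sample and reference in one lane. Graph only the co-migrating band, normalised to actin.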